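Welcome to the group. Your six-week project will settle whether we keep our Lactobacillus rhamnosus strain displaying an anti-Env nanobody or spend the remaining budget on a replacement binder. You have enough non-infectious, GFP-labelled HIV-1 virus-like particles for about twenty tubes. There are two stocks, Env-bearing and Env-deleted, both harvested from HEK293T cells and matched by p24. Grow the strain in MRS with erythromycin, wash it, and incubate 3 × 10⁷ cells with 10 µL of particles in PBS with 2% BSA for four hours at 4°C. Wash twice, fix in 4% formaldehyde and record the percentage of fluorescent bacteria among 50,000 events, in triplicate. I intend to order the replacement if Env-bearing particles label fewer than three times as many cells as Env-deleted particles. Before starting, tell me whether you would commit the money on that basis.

I need a low ratio to mean that the nanobody is bad, because that is the only fault a new binder fixes. So what else could set those two percentages?

MRS contains Tween 80, which could disturb particle envelopes, but the cells are washed first. Lactobacilli make acid, which dims GFP, but washed cells in cold, sugar-free buffer should make little. Erythromycin maintains the construct and should not affect binding. Formaldehyde can cost some fluorescence and add background, which matters if the signal is marginal, but it does not favour either stock.

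The particles are harder to dismiss. Both carry HEK293T membrane, with its proteins and glycans, and matching p24 does nothing to stop that membrane sticking to bacteria. The bacterium is also more than a support for the nanobody. Its polysaccharides, teichoic acids and adhesins could capture particles over four hours, and BSA will not reliably block carbohydrate interactions. Deleting Env measures this background, but dividing by it can hide real binding. If it labelled, say, 35% of cells, even a perfect nanobody could not reach threefold. The reverse error is possible too, since the native surface might bind heavily glycosylated Env and give a pass with a useless nanobody. I don't know that either happens, but these six tubes cannot rule them out, and a replacement would sit on the same surface.

I am confident that I would not commit the money on that ratio alone. I would run both stocks against our strain and an empty-vector strain grown identically, which takes twelve tubes in triplicate, and look for Env-dependent labelling that the nanobody adds. I would also stain both strains with labelled soluble Env trimer matching the particles, alongside an antibody to the displayed nanobody, which uses no particles. I would keep the strain if it shows nanobody-dependent Env binding, and order the replacement only if the nanobody is accessible on the surface yet fails both binding tests.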